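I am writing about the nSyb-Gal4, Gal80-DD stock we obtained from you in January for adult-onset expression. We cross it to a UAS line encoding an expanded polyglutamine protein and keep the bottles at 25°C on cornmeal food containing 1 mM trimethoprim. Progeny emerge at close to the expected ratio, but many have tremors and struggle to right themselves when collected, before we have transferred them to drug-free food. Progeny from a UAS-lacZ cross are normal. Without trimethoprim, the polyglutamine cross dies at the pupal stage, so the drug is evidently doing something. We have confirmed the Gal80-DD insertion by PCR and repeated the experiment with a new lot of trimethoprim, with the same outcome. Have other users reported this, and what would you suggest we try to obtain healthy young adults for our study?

The likeliest explanation is polyglutamine expression during development. At 25°C, trimethoprim-stabilized Gal80-DD only partly represses nSyb-Gal4, which would explain rescued viability with impaired adults. I cannot confirm whether others have reported this.

Keep the 1 mM trimethoprim, but rear at 18°C, allowing about three weeks, then move newly eclosed adults to drug-free food at 25°C. Cooling probably lowers Gal4 output enough for Gal80 to contain it, and may help cover the nonfeeding pupal stage. Some leak can remain, so compare day 1 climbing with lacZ or preferably short-repeat controls, and stain for aggregates.

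To locate the leak, stain brains from your lacZ cross, reared on trimethoprim at both temperatures, as wandering larvae, late pupae and newly eclosed adults. Those flies would look normal even with a leak, since lacZ is harmless. Signal first appearing in pupae supports drug depletion, whereas larval signal means repression is incomplete from the outset. A blank stain does not exclude leak. Stain again a week after withdrawal to confirm induction.

If adults remain impaired, try 2 and 5 mM trimethoprim, mixed into cooled food, watching for developmental delay in controls. This is more likely to fix a larval leak than to cover the entire pupal period.

Failing that, introduce tub-Gal80ts, which does not depend on feeding. Rear at 18°C, confirm that young adults climb normally, then shift them and controls to 29°C on drug-free food. Allow a day or two for induction, and expect faster aging. If your study must stay at 25°C throughout, use a neuronal GeneSwitch driver with about 200 µM RU486 in adults, checking uninduced flies first because these drivers can also leak.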